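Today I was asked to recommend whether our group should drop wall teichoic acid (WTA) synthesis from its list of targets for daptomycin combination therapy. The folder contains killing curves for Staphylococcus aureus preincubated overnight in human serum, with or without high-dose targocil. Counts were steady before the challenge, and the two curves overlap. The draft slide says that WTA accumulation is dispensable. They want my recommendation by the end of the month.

My recommendation depends on whether WTA actually stopped accumulating, and nothing here shows that. Steady counts are expected in serum anyway. Targocil blocks export in broth, yet can leave D-alanylated WTA elevated in serum. The overlapping curves might simply compare two WTA-rich populations.

I will request broth, serum-only and targocil groups, plus separate cultures with the TarO inhibitors tarocin A1 (64 µg/ml) and tunicamycin (128 µg/ml) present throughout. I need both because tunicamycin can also inhibit peptidoglycan synthesis. Evidence for these doses is narrow, so I must check them in our strain, including viability, using one serum batch.

From equal cell numbers, I will measure polymer by native gel with alcian blue and D-alanine enzymatically. For each, (inhibitor − broth)/(serum − broth) should approach zero. Otherwise, I will change the dose or drug.

Only then will I repeat the killing curves, challenging every group in serum and measuring peptidoglycan too. If tolerance survives a verified block, I can call the increase dispensable. That would still leave the role of pre-existing WTA open.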